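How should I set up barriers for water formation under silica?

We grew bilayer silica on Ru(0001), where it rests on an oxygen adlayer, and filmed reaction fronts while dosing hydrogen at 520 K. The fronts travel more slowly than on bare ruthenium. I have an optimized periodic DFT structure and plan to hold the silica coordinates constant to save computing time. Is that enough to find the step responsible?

Best answer: A frozen film cannot lift over adsorbates, so it probably exaggerates repulsion. You also don't know its lateral position during reaction, which can move an individual barrier by roughly 0.7 eV. Simply freeing it assumes the whole sheet can slide to suit each intermediate.

Compute the pathway twice from your optimized structure. In one series, relax the film completely and record its sliding. In the other, fix every film atom's x and y at their starting values, leaving z free. Relax the adsorbates and upper metal layers in both. Run nudged elastic band calculations within each series, with bare ruthenium as a reference.

Include hydrogen entry and water escape through both silica layers. Endpoint energies miss those barriers, and entry could be what slows your fronts.

Convert free energy barriers using k = (k_BT/h) exp(−ΔG‡/k_BT), with site area and pressure factors, and solve a separate kinetic model for each series. Scale each step's forward and reverse constants together to see what changes the front speed. Trust shared conclusions, and report the rest as ranges.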